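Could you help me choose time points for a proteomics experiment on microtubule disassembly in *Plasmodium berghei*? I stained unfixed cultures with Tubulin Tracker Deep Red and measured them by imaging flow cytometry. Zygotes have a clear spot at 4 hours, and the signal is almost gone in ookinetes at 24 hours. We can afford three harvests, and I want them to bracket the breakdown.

Hold the proteomics, because there may be no breakdown. Ookinetes have about 60 subpellicular microtubules, but when intact they seem to exclude this dye.

Split a 24-hour culture. Give half 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, and then stain both halves. Expect only some treated ookinetes to label, and record that fraction. Peripheral signal appearing only after treatment means your decline reflects dye access and cannot guide the harvests. Evidence is limited and labs report differing outcomes, so let this paired check decide.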